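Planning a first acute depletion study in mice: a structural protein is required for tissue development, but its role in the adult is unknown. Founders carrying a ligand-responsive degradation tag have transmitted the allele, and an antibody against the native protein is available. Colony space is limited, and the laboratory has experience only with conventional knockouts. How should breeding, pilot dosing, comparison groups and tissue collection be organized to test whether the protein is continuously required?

Deplete in homozygous adults, since heterozygotes retain resistant protein.

1. Intercross heterozygotes and confirm normal protein levels, localization and histology in untreated homozygotes. Then breed homozygotes together to save space, keeping matched wild types.
2. Pilot a published ligand dose, sampling two or three mice at baseline, 6, 24 and 72 hours. Aim for about 90% loss, including the insoluble fraction. If depletion is poor, adjust dose or route before considering an inducible knockout.
3. Compare homozygotes given ligand, homozygotes given vehicle and wild types given ligand, starting around six each, balanced by sex. Avoid dosed heterozygotes as negative controls, since destroying incorporated subunits can weaken a structure even when knockout heterozygotes are normal. This varies between proteins, so check spare heterozygotes with ligand versus vehicle.
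4. Collect at first depletion, after one to two weeks of dosing and after washout, splitting tissue between blotting and histology.

Defects following protein loss support continuous requirement. A negative result needs verified, sustained depletion.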